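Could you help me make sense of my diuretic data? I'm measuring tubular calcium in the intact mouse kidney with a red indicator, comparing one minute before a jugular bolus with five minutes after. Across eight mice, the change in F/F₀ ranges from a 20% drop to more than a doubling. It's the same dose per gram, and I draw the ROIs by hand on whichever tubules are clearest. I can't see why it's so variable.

My best bet is that you're pooling different nephron segments. The clearest tubules are often proximal, while most diuretics act further downstream, so each mouse may contribute a different mix. I'd check these causes in order, starting with your existing movies.

- Segments may respond differently. Sort ROIs using baseline images, where proximal tubules have a brush border and bright autofluorescence. If the spread shrinks within each group, select by segment from now on.
- Diuresis dilates tubules and shifts the kidney, moving cells out of your ROIs. Overlay the before and after frames, then register them, track the epithelium and exclude focal shifts. A similar change in autofluorescence suggests movement.
- Collecting duct cells can oscillate spontaneously, with peaks as large as your biggest response, so a short window may catch or miss one by chance. Look for peaks before the bolus, take F₀ between them, and compare mean signal and peak frequency over equal windows. Flow probably drives this activity, so track luminal diameter too.
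- A dim or drifting baseline distorts F/F₀. Plot response against F₀, and subtract background if the dimmest tubules give the extremes. Record five minutes of baseline next time.
- Hydration and blood pressure may differ. Look for slowed capillary flow after injection, standardise fluids and temperature, and give the dose over 30 to 60 seconds.

Plot the whole time course too, since a single late measurement can miss a transient. In the next mouse, give vehicle first, collect urine to confirm diuresis, and use a small dextran bolus to identify distal segments by its later arrival. If the scatter persists, move to a ratiometric indicator, which cancels much of the movement artefact.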